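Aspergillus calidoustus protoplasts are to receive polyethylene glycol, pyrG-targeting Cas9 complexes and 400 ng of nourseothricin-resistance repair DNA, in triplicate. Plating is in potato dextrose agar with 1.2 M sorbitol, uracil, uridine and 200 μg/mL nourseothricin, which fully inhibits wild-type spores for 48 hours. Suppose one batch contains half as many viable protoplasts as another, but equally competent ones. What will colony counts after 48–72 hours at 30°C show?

Let's write the colony count as viable protoplasts, times the fraction that take up and integrate the cassette, times the fraction that regenerate under selection. We have halved the first term, so we need to ask whether anything compensates.

Could the repair DNA be limiting, so that fewer cells each receive more? For a cassette of roughly 2 kb, 400 ng is about 200 billion molecules. Even with ten million protoplasts, we have tens of thousands of copies per cell. Uptake would have to drain that pool substantially to flatten the difference, which is unlikely. Uracil and uridine also cover the loss of pyrG, so correctly edited cells can grow in both batches.

Could untransformed cells break through? Our evidence covers spores for 48 hours, whereas we are plating regenerating protoplasts for up to 72, and osmotic support can weaken this class of antibiotic. Background would have to rival the transformant count, or form a lawn, to spoil the comparison. With complete inhibition of spores, small late colonies seem more likely than a lawn, and scattered escapes would themselves scale with cell number. Protoplasts plated without repair DNA in the same agar will show us what to discount.

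So we expect the batch with half as many viable protoplasts to give about half as many resistant colonies, with the same yield per viable protoplast. Low counts will make that ratio noisy. We should mark colonies at 48 hours and check later arrivals against the no-DNA plate.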